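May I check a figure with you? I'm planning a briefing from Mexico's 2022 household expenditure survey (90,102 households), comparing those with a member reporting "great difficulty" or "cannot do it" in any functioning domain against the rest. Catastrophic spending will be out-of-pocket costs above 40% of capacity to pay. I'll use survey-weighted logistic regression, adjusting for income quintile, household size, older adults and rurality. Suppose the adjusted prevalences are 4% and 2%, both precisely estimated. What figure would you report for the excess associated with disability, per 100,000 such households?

I start by picturing a household moving through this analysis. It reports its members' difficulties and its spending, is placed in one of two groups, and counts as a case if health payments exceed 40% of its capacity to pay. Is it still the kind of household I mean to describe when it is counted?

My first worry is that the disability definition could sweep in people with minor limitations. But "great difficulty" or "cannot do it" is the conventional, fairly strict threshold, and it leaves out those with only some difficulty. Even if mildly affected households slipped in, they would tend to dilute the contrast. To create a doubling, wrongly included households would need to be both numerous and unusually heavy spenders, and I see little reason to expect that.

I also picture a household that needs care but cannot afford it. It goes without, spends little and never crosses the threshold. That means the measure can understate hardship, but it doesn't alter a figure explicitly about spending.

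Provided the 4% and 2% are survey-weighted predictions standardised to the same covariate distribution, ideally that of the households with disability, I can simply subtract them. I would report about 2,000 additional households with catastrophic health spending per 100,000 households that include a member with a disability: 4,000 against the 2,000 expected in otherwise comparable households. That is two percentage points, or twice the prevalence. I would give the confidence interval for the difference and keep your wording, "associated with".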